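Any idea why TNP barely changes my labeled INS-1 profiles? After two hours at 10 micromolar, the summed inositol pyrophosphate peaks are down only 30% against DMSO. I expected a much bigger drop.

My first suspect is the summing. TNP should lower IP7 and 5PP-IP4, but the 5PP-IP4 peak can include an unidentified co-eluting compound, and IP6 can tail into IP7. Those unresponsive counts dilute a real drop. You may also be including the minor IP5 peak just before 5PP-IP4, which can rise with IP6K loss, though INS-1 cells may differ. Reintegrate each peak separately, subtract the local baseline and normalize to IP6. If IP7 falls substantially, the drug worked, even if counts remain at the 5PP-IP4 position.

If IP7 itself is down only 30%, suspect inadequate exposure, since TNP is poorly soluble and serum can reduce its free concentration. Make a fresh DMSO stock, dilute it into warm medium and check for precipitate. Compare 3, 10 and 30 micromolar for two hours in low serum, with matched DMSO and glucose, because IP7 in beta cells responds to glucose. Add a six-hour point to catch slower turnover, although IP7 normally turns over well within two hours.

Should a plateau remain, digest some extract with DIPP1, alongside a pyrophosphate standard to confirm digestion. Surviving counts are probably not pyrophosphates and should come out of your sum. If they do digest, try a more potent IP6K inhibitor such as SC-919, or knock down IP6K1 and IP6K2. You will want that confirmation anyway before measuring insulin secretion, because TNP also inhibits IP3 3-kinase and can alter calcium signaling.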